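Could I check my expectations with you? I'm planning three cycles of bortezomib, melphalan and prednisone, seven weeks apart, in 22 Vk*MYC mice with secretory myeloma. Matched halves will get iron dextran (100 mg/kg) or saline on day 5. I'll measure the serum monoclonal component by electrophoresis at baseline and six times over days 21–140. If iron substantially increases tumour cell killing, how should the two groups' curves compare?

The monoclonal component is immunoglobulin secreted by the malignant plasma cells, so in secretory Vk*MYC disease it tracks tumour burden, with a lag while existing antibody clears. Mouse IgG has a half-life of roughly a week or less, which means that by day 21 much of the first cycle's killing should be visible. Starting spikes vary between mice, so I'd express each value relative to that animal's baseline.

Could the iron itself distort the reading? Iron dextran can discolour serum shortly after dosing, but your first follow-up is sixteen days later, when macrophages should have cleared nearly all of it from the circulation. Any shift in transferrin should be small beside an established spike, and you're measuring a discrete band. I wouldn't expect either to change the comparison.

So yes, if iron substantially increases killing, the curves should separate. Both groups should fall after treatment, with the iron group dropping further and reaching a lower nadir. With seven weeks between cycles, I'd expect some regrowth in the gaps, but the iron group will be regrowing from fewer surviving cells, so it should stay lower and take longer to return towards baseline. If both groups initially fall near the detection limit, that delayed rebound will be the clearest difference. Six samples will only sketch the individual dips and recoveries, so compare the whole trajectories, allowing for repeated measurements on your eleven mice per group.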